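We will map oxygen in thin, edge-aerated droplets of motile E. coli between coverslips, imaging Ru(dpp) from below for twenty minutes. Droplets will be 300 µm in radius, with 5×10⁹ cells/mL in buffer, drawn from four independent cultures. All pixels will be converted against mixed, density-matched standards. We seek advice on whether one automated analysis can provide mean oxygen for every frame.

A single conversion is valid only while the specimen transmits light as its standards do. Otherwise, its changing structure masquerades as changing concentration. In bacterial droplets, that happens when the centre becomes anoxic and cells sink, attenuating the dye and imitating oxygen. The core must then be found in each frame and labelled anoxic, leaving only the motile shell to convert.

Such a core is expected when the radius exceeds the oxygen penetration length. That length is about 300 µm at 8×10¹⁰ cells/mL in buffer, and varies inversely with the square root of density. Your suspension is sixteen times thinner, giving 1.2 mm, or four times your radius. The centre will stay oxygenated and its cells suspended.

One script will do. Have it subtract background, divide by the air-saturated signal, invert the calibration and average over the entire droplet.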